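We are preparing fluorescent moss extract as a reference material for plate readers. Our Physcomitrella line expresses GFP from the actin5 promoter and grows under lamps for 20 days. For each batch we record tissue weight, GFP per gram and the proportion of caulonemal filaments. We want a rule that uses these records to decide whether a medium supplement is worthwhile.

Extracted GFP equals fresh weight M times content per gram C. A supplement therefore helps only if (M₁/M₀) × (C₁/C₀) exceeds one at harvest, where 0 denotes untreated cultures.

With 1% glucose, expect the first ratio to stay near one while the second collapses. Sucrose can also erase most product. Auxin can raise C enough to outweigh reduced M. Sugar and auxin both induce caulonema, so filament proportions cannot predict yield.

Hence, omit sugar and test 10 µM 1-naphthaleneacetic acid. Evidence across proteins is lacking, so measure both ratios in triplicate.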